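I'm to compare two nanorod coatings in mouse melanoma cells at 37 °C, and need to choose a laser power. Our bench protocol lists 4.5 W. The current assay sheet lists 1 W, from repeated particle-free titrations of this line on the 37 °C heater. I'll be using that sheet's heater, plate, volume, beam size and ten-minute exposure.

I'd be inheriting a safe limit, which is risky whenever the new job starts nearer to damage than the original test did. Cells moved from room temperature to 37 °C can tolerate three- to fivefold less laser power, even when the medium barely warms, probably in part because they have less thermal room to spare. Borrowing 4.5 W could make both coatings look lethal.

But that error requires a change of conditions between titration and use. The 1 W figure already comes from my temperature, cells and apparatus. I'll take it from the sheet and run the ordinary untreated, laser-only, particle-only and combined wells, with no new titration.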